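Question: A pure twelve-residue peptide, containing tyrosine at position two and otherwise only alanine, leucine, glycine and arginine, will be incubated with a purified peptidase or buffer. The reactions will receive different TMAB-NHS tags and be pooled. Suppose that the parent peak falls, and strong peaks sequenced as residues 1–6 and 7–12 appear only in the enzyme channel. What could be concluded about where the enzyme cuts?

Model answer: A vulnerable molecule passes through a reactive step before detection, so some may be converted into other forms. Impurities in TMAB-NHS can iodinate tyrosine and histidine and cyanylate cysteine, lowering a peak without any digestion. Peptides with these residues are therefore normally barred from quantification, and this parent might well be affected.

To mislead, however, the side reaction needs a conclusion that rests on how much signal was lost. This one rests on the identity of the fragments. Adding iodine changes a mass but cannot move a cleavage site, and fragment 7–12 has no susceptible residue, so these reactions could not have hidden it in the control. The fragments can be read in the ordinary way, with no further control: the enzyme cuts between residues six and seven.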